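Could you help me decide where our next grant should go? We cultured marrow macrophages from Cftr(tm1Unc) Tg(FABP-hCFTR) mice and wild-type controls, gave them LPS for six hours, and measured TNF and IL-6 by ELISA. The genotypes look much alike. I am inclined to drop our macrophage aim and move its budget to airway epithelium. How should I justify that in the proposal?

Keep the aim for now, because your macrophages probably had CFTR. This strain's human rescue transgene is expressed in macrophages despite its intestinal promoter, so normal cytokine release cannot show that CFTR is dispensable. Whether the transgene restores function is unproven, but it could hide the effect you sought.

Make the budget decision depend on this plan.

1. Obtain Cftr-null donors without the transgene, together with wild-type littermates. This change matters most, and adding animals from your present line cannot replace it.
2. Prepare DNase-treated RNA from the differentiated macrophages. Run one RT-PCR for the disrupted mouse region and another that detects human CFTR. Include wild-type macrophages, CFTR-expressing human epithelial cells, and reactions without reverse transcriptase. The null cells should be negative in both assays.
3. Confirm that protein is absent, using an antibody that recognizes both species.
4. Repeat the six-hour stimulation, and then choose your aims.

In the proposal, describe the preliminary data as coming from cells that lack mouse Cftr but probably express human CFTR.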